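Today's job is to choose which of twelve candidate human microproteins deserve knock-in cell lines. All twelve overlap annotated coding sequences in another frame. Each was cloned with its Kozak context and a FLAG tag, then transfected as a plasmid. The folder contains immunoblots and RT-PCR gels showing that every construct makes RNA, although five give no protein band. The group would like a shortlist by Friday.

My shortlist depends on what those five blanks mean. Cloning removed the native upstream sequence, and without it ribosomes can scan past an internal start. That sequence can help enough to outweigh its upstream AUGs, so dropping the blanks could discard real microproteins.

I will keep the seven positives and mark the five unresolved. For each, I need the existing plasmid, one restoring everything from the transcript's 5′ end, and that long version with upstream AUGs mutated. I will keep tags and 3′ sequences identical and compare protein and mRNA after plasmid transfection. Any new band must disappear when I mutate the microprotein's own start.

Screening in lysate would be quicker, but the leader's advantage can reverse there, and it can shrink with transfected mRNA.

Candidates rescued by the intact leader join the shortlist. Those seen only with the AUG-free leader become reserves, since their natural output may be low. The rest get lower priority.

The evidence for this effect is narrow, so I cannot assume a rescue. Friday's list will be provisional.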